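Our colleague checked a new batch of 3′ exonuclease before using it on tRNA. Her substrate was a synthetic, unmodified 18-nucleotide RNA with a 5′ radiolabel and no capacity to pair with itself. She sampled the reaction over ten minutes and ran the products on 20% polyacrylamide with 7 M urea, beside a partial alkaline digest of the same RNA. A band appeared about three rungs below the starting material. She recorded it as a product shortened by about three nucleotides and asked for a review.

Her reading is sound. The case that calls for more care is a close pair of full-sized, structured tRNAs. Threonine tRNA from starved Trypanosoma brucei, for instance, runs higher on an 8% urea gel after losing its three-nucleotide tail, so those bands need a direct test of their ends. Persistent folding is the suspected explanation, though it remains unconfirmed.

Her substrate is a short strand that cannot form a hairpin. It has no tRNA fold to retain or rearrange, and its mobility on this gel will increase as nucleotides are removed. Her ladder also comes from the very same molecule. Alkaline fragments carry a terminal phosphate that offsets them somewhat from products ending in a hydroxyl, so her wording of "about three" is suitably precise.

She should go on to quantify the gel in the ordinary way. For each lane, she can subtract background, divide the signal in the shortened products by the total of substrate and products, and plot that fraction against time. No extra experiment is needed to establish which band is shorter.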